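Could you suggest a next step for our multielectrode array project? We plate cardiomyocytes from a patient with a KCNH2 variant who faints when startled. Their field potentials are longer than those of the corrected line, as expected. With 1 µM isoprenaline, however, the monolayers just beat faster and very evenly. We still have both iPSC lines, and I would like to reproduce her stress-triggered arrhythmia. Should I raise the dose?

I would add her neurons first. The same variant may make sympathetic cells fire excessively, and no dose of isoprenaline reproduces their firing, local release or co-transmitters. Even beating under an agonist is compatible with a nerve-triggered arrhythmia.

Grow sympathetic organoids from both lines and confirm PHOX2B, TH and DBH. At day 40, attach them to the cardiomyocytes, pairing patient with patient, corrected with corrected, and patient neurons with corrected muscle. Allow about six weeks. That timing comes from muscle rings, so verify coupling on your arrays: nicotine should speed up corrected cocultures, and propranolol should reverse this.

Record a baseline, add 100 nM atropine because the organoids include cholinergic cells, and deliver 30 µM nicotine with acquisition running. Skip your usual settling period, since you need the first 30 seconds. Compare the standard deviation of beat intervals with baseline and between pairings, checking for premature beats. Give neuron-free patient wells the same drugs.

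Irregularity in corrected muscle with patient neurons would implicate the nerves, even if 1 µM propranolol fails to prevent it.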